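Dear colleague,

A size-exclusion column is meant to tell you how large a protein assembly is. Yet shape and dissociation also govern when it emerges, so a six-subunit complex can appear where four subunits should. If a crystal structure shows four, the mistake feels like confirmation. Whenever different objects can land in one place, we tend to recognise the one we came looking for.

That brings me to your proposal.

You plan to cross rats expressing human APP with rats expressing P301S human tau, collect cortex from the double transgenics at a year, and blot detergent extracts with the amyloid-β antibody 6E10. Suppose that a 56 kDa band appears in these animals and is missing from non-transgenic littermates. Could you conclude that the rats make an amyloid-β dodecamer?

Your identification would rest on migration distance, and that cannot separate two molecules that happen to travel alike. The gel is your column, and the published dodecamer is your crystal structure. Here, though, the rival may be another protein entirely, so a better mass would not be enough. Your littermates lack both transgenes, and you could report oligomers that owe nothing to APP.

Mouse brain with mutant human tau and no human APP can give a 6E10 band near 55 kDa, perhaps through binding to tau. The evidence is slight, and in rats this is only a suspicion. Fortunately, your cross will supply the test. Keep the tau-only and APP-only littermates, extract them identically, and run them alongside. Confirm on a second blot that the tau-only lane has at least as much human tau as the doubles. A band in that lane cannot be human amyloid-β. If you see one, withhold the name dodecamer and test whether tau immunodepletion removes your band while mock depletion leaves it.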